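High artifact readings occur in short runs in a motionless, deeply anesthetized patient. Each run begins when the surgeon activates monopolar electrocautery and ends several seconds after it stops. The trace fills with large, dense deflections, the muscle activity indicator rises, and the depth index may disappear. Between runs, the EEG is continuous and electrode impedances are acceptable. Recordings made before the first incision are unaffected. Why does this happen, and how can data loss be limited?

This is electrical interference from the cautery, and it is expected with monopolar instruments. Current travels through the patient to the return plate, producing voltages vastly larger than the EEG. These overload the amplifier, which needs several seconds to recover. Some of the interference falls in the band used to estimate muscle activity, so that indicator rises without any contraction, and the monitor withholds the index when it has too little clean signal. The normal trace between runs shows that the electrodes are working.

The most effective fix is bipolar cautery wherever the surgery allows, because the current stays between the forceps tips. If monopolar is needed, ask for the lowest effective power and short activations, grouped so that there are long clean intervals. Place the return plate on well perfused muscle near the surgical site, with full contact, so that the current path leads away from the head.

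Keep the EEG leads short, bundled and well away from the cautery cables, crossing them at right angles if necessary. Put the generator on the far side of the table and on a separate outlet, and keep impedances low and similar. Enable the monitor's electrosurgery mode if it has one. A brief activation after each change will show whether it helped. Filtering afterward cannot recover a saturated signal.

For analysis, mark each activation and exclude it along with the recovery period, starting with about 5 to 10 seconds and checking against the raw trace. The index may need 30 to 60 seconds because it averages earlier data, so saving raw EEG and using 2 second epochs preserves much more. Report the proportion lost, since cautery tends to coincide with strong surgical stimulation.

For essential measurements, agree on a pause in cautery of one to two minutes with the surgeon. During the runs, judge depth from clinical signs, blood pressure and end-tidal agent, and do not deepen anesthesia in response to the EEG readings alone.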